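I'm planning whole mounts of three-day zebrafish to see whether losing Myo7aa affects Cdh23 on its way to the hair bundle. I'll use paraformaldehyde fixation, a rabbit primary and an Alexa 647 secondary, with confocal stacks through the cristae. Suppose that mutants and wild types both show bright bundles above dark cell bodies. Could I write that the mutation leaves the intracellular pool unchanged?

Consider what your control would look like in that figure: it would read zero in the place where you want to claim no change. Any assay whose normal sample is already at the floor has lost the ability to report a decrease. Strong signal elsewhere is little comfort, because a destination gathers molecules over time and can be easy to see while the route stays invisible.

Your bright bundles would thus show that the antibody works and that some Cdh23 arrives. The dark cell bodies might argue against a massive backlog, but they would fit a normal pool and a nearly absent one equally well. Writing "unchanged" would discard a real phenotype.

Wild-type hair cells do have cell-body Cdh23, and it is much reduced without functional Myo7aa, but a conjugated secondary can miss it in both. You need enzymatic amplification. After washing out the primary, postfix for 20 minutes in 4% paraformaldehyde and reblock. Apply biotinylated anti-rabbit at 1:250 overnight, avidin-biotin-peroxidase complex for 25 minutes, and fluorescent tyramide at 1:50 for about 20 minutes, washing between reagents. Develop both genotypes identically, and confirm that the cytoplasmic signal drops without primary and in Cdh23-deficient fish. Since tyramide is nonlinear, describe the mutant pool as weaker or stronger than wild type, without quoting a fold change.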